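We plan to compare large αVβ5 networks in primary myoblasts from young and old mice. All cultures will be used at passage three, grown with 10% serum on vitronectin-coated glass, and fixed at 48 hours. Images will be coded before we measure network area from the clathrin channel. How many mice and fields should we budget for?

Best answer: Unequal time in culture is the usual objection to such comparisons, but your passages are matched. Before counting animals, notice that you rely on two stand-ins: a ligand to guarantee a structure, and an associated protein to report its size. A ligand needn't produce the structure promptly, a partner may occupy only part of it, and replication corrects neither error.

In serum-grown C2C12 myoblasts, large networks need about ten days on vitronectin, and most of their area lacks clathrin. I suspect, but don't know, that primary cells are similar. If so, both groups would score low, and you could miss an age effect while really measuring small plaques.

Fibrillar collagen I gives networks in C2C12 within one to three days. The reason is unknown and the timing evidence is only qualitative, so pilot it beside vitronectin at 24, 48 and 72 hours. Use a very thin layer, neutralized on ice and polymerized for 30 minutes at 37 °C. Score the fraction of cells with interconnected αV and stonin1 staining, keeping clathrin as a separate measurement. Then choose a condition that yields networks, and calculate your numbers from the variation between mice in that condition.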